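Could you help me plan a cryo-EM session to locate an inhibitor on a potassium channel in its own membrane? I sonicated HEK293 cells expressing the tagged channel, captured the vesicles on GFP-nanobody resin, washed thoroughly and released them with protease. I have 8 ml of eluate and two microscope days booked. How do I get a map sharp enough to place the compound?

Run that eluate over a size-exclusion column before making grids. Placing an inhibitor requires accurate particle alignment, and even well-washed vesicles can give poor contrast, probably because protease, residual proteins and small fragments raise the background. A concentrator retains whatever exceeds its cutoff.

At 4 °C, concentrate to 0.5 ml, spin briefly and inject onto Superose 6 Increase 10/300 in elution buffer. Pool the void peak, typically at 8.5–9 ml, which leaves smaller material behind. Concentrate to about 30 µl with inhibitor present and freeze immediately. Evidence for the benefit is limited, so screen some pre-column eluate at matched vesicle concentration too.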